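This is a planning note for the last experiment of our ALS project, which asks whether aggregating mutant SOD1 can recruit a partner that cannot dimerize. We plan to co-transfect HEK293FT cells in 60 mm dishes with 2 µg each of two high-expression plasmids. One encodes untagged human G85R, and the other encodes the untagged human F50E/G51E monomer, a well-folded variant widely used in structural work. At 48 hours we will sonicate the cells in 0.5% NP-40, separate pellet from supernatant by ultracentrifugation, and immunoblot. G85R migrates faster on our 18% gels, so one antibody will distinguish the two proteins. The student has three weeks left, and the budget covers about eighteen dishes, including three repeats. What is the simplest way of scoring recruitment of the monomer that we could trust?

The obvious score is monomer appearing in the pellet alongside G85R. That indicates recruitment only if the monomer would otherwise stay soluble.

Good folding as a purified protein does not establish this. Dimerization stabilizes SOD1, and strong overexpression can outrun metal loading and disulfide formation. F50E/G51E might therefore pellet by itself, so its baseline must be measured. Co-transfection also doubles the SOD1 plasmid from 2 to 4 µg, so any increase could reflect load alone.

Could soluble carryover mimic recruitment? Assuming 1% carryover and 5% true aggregation, it would be minor, but five times more carryover would equal the signal. That estimate settles nothing, so the pellets need washing and a soluble reference.

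Band identity matters too. G85R runs faster, but endogenous human SOD1 may overlap the monomer. A G85R-only lane would reveal whether it contributes to the pellet.

Eighteen dishes divided by three repeats allows six conditions, and three 48-hour transfections fit within three weeks. The plan is to run empty vector, G85R alone, monomer alone at 2 µg, monomer alone at 4 µg, the co-transfection, and wild-type SOD1 as the soluble reference, all made up to 4 µg with empty vector.

Score the monomer band as pellet divided by pellet plus supernatant, using washed pellets and unsaturated blots, corrected for the proportions loaded and for endogenous signal. Call recruitment only if the co-transfection exceeds both monomer-only conditions in every independent repeat, with total monomer expression no higher than those controls cover.

Some pelleting of the monomer alone is quite plausible, and whether G85R will increase it is uncertain. This design should reliably reveal a severalfold increase, though it would show G85R-dependent insolubility rather than direct binding. If the monomer is already largely insoluble alone, the result should be reported as inconclusive.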